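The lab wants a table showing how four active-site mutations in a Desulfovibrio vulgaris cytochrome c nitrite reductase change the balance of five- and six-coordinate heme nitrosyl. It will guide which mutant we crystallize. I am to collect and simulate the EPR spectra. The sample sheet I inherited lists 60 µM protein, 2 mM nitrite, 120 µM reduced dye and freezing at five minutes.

Those spectra could represent a minority of each protein. Mutant nitrosyls may accumulate for over an hour, seemingly as the proximal ligand lets go, and they leak NO while the dye runs out.

I will reduce anaerobically for half an hour, add 30 equivalents of diethylamine NONOate from alkaline stock, and freeze after a further capped hour. The released NO opposes dissociation, potentially lifting occupancy two- to threefold to nearly full. Because it might also shift the coordination balance, I will integrate and simulate matched tubes frozen before the addition.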